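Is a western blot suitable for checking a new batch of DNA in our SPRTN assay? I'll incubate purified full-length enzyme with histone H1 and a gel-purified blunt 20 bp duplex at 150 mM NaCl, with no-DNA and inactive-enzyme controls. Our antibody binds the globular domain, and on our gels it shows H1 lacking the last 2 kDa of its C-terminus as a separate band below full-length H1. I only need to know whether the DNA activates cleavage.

Yes, use your western. The time to worry is when a readout might be unable to tell slightly shortened H1 from intact H1. Short blunt duplexes activate SPRTN to clip about 2 kDa from the labelled C-terminus, and an antibody to the middle of the protein follows the large remainder. If those two forms ran together, cleavage could conceivably go unnoticed.

On your gels they run apart, and your antibody detects the shortened form. That is all this question requires, so you have no need to make a fluorescent substrate or compare methods.

Take samples at time zero and over about two hours, and run them under your established gel conditions with the two controls alongside. Look for the lower H1 band growing with time, as well as any smaller fragments. A small step down counts as cleavage just as much as a ladder does. If product accumulates above the controls, report that the batch activates SPRTN toward H1. If none does, report no activation toward H1 under these conditions.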